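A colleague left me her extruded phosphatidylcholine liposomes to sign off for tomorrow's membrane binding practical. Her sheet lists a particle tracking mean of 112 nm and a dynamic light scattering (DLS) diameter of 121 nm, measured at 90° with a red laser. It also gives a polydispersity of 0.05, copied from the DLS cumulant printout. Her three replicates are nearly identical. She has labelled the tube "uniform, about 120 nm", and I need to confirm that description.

I should approve the label and read 0.05 against the customary 0.1 cutoff in the normal way.

I would distrust a low width if someone had calculated it by converting a tracking distribution to thin-shell intensity weighting. That operation seems to suppress both tails, and its relative variance tends to land around 40% beneath the DLS polydispersity index. A broad preparation can then slip under the cutoff, and I would need to return to the number-weighted distribution.

Her figure, however, came from the cumulant printout. It is the measured index itself, and no reweighting of tracking data went into it. There is nothing for me to undo.

The sizes also fit together. The gap is (121 − 112)/121, or about 7%, and tracking means commonly run anywhere from level with DLS to a fifth lower. Her replicates give me no reason to hesitate either.

I will record both diameters with their weightings, note that the batch meets the usual DLS criterion for uniformity, and release it for the practical.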